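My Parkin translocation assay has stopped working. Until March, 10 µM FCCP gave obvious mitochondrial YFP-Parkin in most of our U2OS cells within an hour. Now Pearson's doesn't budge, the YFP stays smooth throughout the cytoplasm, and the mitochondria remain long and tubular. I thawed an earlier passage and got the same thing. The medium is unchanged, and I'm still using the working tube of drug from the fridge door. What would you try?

Replace the FCCP, which has probably gone off. Active drug fragments mitochondria even without Parkin, so those long tubules suggest they aren't depolarizing.

- Make a 10 mM stock from fresh powder in dry DMSO, and freeze single-use aliquots at −20 °C, protected from light.
- Compare old and new at 10 µM on cells loaded with 20 nM TMRM. Good drug should clear the mitochondrial signal within minutes and recruit Parkin within an hour.
- Include 10 µM oligomycin plus 4 µM antimycin A as an independent control and fallback.

If only that combination works, check whether your serum lot changed, since albumin binds FCCP, and try 20 µM or serum-free medium. If TMRM clears but Parkin stays diffuse, blot for PINK1 accumulation and phospho-Ser65 ubiquitin.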